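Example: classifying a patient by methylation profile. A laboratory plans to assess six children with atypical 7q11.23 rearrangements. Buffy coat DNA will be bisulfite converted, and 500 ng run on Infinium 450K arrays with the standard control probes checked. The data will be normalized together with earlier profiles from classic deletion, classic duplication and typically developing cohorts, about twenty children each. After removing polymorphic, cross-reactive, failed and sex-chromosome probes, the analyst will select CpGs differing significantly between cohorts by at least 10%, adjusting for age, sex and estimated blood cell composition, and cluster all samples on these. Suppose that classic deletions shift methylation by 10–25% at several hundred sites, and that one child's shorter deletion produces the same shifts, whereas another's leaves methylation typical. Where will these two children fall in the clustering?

I start with what the array and its normalization assume: good-quality human DNA, ordinary probe sequences and broadly similar methylation distributions between samples. Buffy coat DNA fits, and several hundred altered sites among roughly 450,000 are too few for normalization to flatten. Probes inside the deletion lose intensity, but methylation is measured as a ratio, and those probes are a tiny minority.

Could hybridization or a new batch still misplace a child? I would roughly expect technical errors of a few percentage points per site. To change the assignment, they would need to reach about half of the 10–25% shift and follow its direction across much of the signature. That is unlikely, particularly as the sites are selected from the reference cohorts and unreliable probes are removed.

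I also consider an unusual blood cell mixture, but selecting sites with adjustment for composition makes it unlikely to mimic or cancel the whole pattern.

I therefore expect the child whose shorter deletion produces the same shifts to cluster with the classic deletion cohort, and the child with typical methylation to cluster with the typically developing children. The second placement would mean that this deletion lacks the blood methylation signature, without implying that it is clinically harmless.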